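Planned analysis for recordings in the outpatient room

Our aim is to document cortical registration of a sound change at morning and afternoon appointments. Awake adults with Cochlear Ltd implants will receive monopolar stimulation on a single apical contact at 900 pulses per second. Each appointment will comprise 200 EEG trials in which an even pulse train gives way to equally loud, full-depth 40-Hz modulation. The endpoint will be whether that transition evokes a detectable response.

The conventional cortical change response will be the sole outcome. It underestimates encoding in such listeners at partial depths: at 50–75%, most lack it despite having neural activity that follows the modulation. This protocol uses only full depth, where the two are detected at similar rates, and its endpoint makes no claim about continuous tracking. For each appointment, the 5% of trials ranking highest in peak-to-peak amplitude will be removed and the remainder low-pass filtered at 14 Hz. A post-transition waveform significant at 0.05 by Hotelling's T² will be recorded as a registered change.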